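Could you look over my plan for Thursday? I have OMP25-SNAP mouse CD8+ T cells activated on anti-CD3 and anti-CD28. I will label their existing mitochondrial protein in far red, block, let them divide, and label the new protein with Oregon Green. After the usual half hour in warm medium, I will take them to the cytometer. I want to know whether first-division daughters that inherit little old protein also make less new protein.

Drop that warm half hour. Daughters with little old protein lose green signal fastest through autophagy, starting within 30–60 minutes, so they would look like poor producers even with identical timing.

After labeling, wash two or three times at 4°C, keep the cells on ice and acquire immediately. Use this reading for synthesis, provided it clearly exceeds tag-negative and freshly blocked controls.

Return spare aliquots to 37°C with 20 nM bafilomycin A or vehicle, and read them at 30, 60 and 120 minutes. Dimming that bafilomycin reduces indicates clearance.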